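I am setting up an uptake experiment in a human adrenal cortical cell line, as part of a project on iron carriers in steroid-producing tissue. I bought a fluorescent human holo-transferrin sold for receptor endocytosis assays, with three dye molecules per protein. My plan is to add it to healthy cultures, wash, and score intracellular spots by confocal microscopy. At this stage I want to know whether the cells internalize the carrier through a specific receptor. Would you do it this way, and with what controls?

Yes, imaging healthy cells is the right approach here. It can mislead when a carrier packs a great deal of iron behind very little label, or when the tag prevents binding. Ferritin-GFP, at roughly one tag per thousand iron atoms, raises both concerns, and it calls for testing whether untagged protein rescues iron-starved cells.

Your carrier is transferrin, which in humans holds two iron atoms. Three dyes divided by two atoms gives 1.5 labels per atom, and the conjugate is made for receptor binding. You can use the standard protocol.

1. Grow the cells on coverslips, keeping them sparse enough to distinguish their borders.
2. Rinse them and incubate for 30 minutes at 37 °C in serum-free medium to clear unlabeled transferrin.
3. Add the conjugate at 25 micrograms per milliliter for 15 minutes at 37 °C.
4. In parallel, prepare one coverslip without conjugate, one with conjugate plus a hundredfold excess of unlabeled holo-transferrin, and one labeled on ice. The competition control matters most, because it tests whether entry depends on a saturable receptor.
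5. Stop uptake with ice-cold saline, remove surface-bound protein with a brief cold acid wash, and rinse at neutral pH.
6. Fix in 4% formaldehyde for 15 minutes, counterstain, and acquire stacks with the same unsaturated settings throughout.
7. Measure internal fluorescence per cell and subtract the no-conjugate background, since steroid-producing cells can be autofluorescent. Repeat with independent cultures on three days.

Conclude that uptake is receptor-mediated if warm cells contain puncta that largely disappear with competitor and are scarce in the cold, stripped sample. If the cells look blank, check the reagent on a line such as HeLa before accepting the result.

Describe your finding as transferrin internalization. The amount of usable iron released would be a separate measurement, which your present question does not require.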